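In hematoxylin-counterstained mouse bone marrow stained with RNAscope Red, brightfield viewing can make a widely expressed transcript look largely confined to one cell type. Strong expressers such as megakaryocytes stand out, while signal in their neighbors is present but hard to see. The red product is also fluorescent, and the same slide viewed through a TRITC filter shows signal in most marrow cells. Image your slides through a TRITC/Cy3 filter before calling any cell negative. This needs a widefield fluorescence microscope but no restaining.

One possible reason for the difference is that tightly packed cells and hematoxylin hide the red dots. Another is that fluorescence simply detects small deposits better. The advice is the same either way.

Some of the extra signal could be autofluorescence or nonspecific deposit, so anyone scoring these slides needs a matched negative-probe section, such as dapB, imaged at identical settings. Count signal as expression only where it exceeds that background.

Photograph each field in brightfield to record morphology, and then photograph it in fluorescence. Choose an exposure that reveals weak dots, and add a shorter one if strong cells saturate. Red blood cells and bone autofluoresce, so distrust signal that is diffuse or also appears in the green channel.

If you need counts, a reasonable starting point is to overlay the images, outline cells in brightfield and count dots in fluorescence. Set thresholds from the negative control, for example so that fewer than 1% of its cells pass. Call a cell "not detected" only when it falls below threshold in fluorescence and a positive-control probe confirms that the tissue's RNA is preserved. Report signal strength separately from percent positive, because the brightest cell type need not be the only source.

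The difference between imaging modes is known for Tgfb1 detected with RNAscope 2.5 Red in decalcified, paraffin-embedded mouse marrow, using mercury lamp illumination. For other transcripts or other crowded tissues, look in fluorescence before trusting a brightfield negative. Check that any other red chromogen fluoresces before relying on this method, which does not apply to nonfluorescent products such as DAB. Brightfield remains right for morphology and for locating strong expressers.

By default, identify cells in brightfield and decide which ones express the transcript in fluorescence, against the negative control.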